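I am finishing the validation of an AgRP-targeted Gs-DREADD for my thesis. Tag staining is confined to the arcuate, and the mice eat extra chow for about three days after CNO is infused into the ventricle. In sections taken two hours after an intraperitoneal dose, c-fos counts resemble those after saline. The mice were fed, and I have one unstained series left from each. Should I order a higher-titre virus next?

Days of extra eating alongside flat c-fos is just what a working Gs receptor can produce in AgRP neurons. Strong c-fos induction is characteristic of Gq, whereas Gs can phosphorylate CREB without it.

Hold the order, and stain your remaining series for phosphorylated CREB and the tag. For every mouse, divide double-labelled cells by tagged cells, then compare CNO with saline. Base validation and future group sizes on that difference, adding reporter-only CNO controls. This pattern has been little tested, so c-fos might still appear at other times or expression levels.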